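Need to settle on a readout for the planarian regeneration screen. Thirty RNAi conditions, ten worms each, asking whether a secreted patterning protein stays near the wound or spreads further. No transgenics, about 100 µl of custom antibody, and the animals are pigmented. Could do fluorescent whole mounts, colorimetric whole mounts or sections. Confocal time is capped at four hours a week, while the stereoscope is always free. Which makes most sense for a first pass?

I'd use colorimetric whole mounts, scored on the stereoscope. Near versus far is a coarse question, and 300 worms at even ten minutes each would consume three months of confocal time.

First, pilot the antibody on control worms and worms with the target itself knocked down. Compare formaldehyde with Carnoy's fixation, keeping mucus removal gentle because it damages blastemas. Bleach overnight in 6% hydrogen peroxide in methanol under a lamp, and try 1:250, 1:500 and 1:1000 at a couple of regeneration times. An alkaline phosphatase secondary with NBT/BCIP lets you watch development, and levamisole reduces endogenous activity.

Pooling each condition in 300 µl at 1:500 uses just 18 µl of antibody for the screen. Use similarly sized worms, include control RNAi in every batch, and stop all reactions together, since longer development looks like wider spread. Measure the stained distance blind, relative to body length.

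Save fluorescent whole mounts for the best few hits, where you need intensity profiles. A fluorophore-conjugated secondary may miss sparse protein far from the wound, so if only the source shows, try tyramide amplification alongside, treating its nonlinear signal as relative. Sections are the fallback if penetration fails or bleaching destroys the epitope. Fix spare worms for in situ hybridisation too, because a wider domain could mean more cells making the protein.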